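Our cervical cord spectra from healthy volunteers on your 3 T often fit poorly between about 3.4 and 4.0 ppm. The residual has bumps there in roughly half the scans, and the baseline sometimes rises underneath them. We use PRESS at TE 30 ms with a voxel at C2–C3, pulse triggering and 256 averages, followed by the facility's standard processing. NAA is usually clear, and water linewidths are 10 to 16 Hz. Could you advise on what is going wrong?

The likeliest cause is residual water distorting that end of the spectrum. CSF pulsation, breathing and swallowing make suppression vary between averages, which would explain why only half the scans suffer. Your linewidths are reasonable for cord, so shimming is unlikely to be the main problem.

Start by overlaying a few good and bad spectra from 0 to 6 ppm, before water removal, and then work through these in order:

1. If the bad scans have larger or distorted water peaks, remove the water with HLSVD and refit, ending the fit range at about 4.0 ppm. For new scans, optimise suppression for each volunteer, keep the voxel within the cord, and set the trigger delay to a period of low CSF flow.
2. If individual averages vary in frequency or phase, reject the corrupted ones and align the rest before summing. Single cord averages are noisy, so align on residual water or in blocks of 8 to 16. Check that eddy current correction uses a water reference from the same voxel.
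3. If the bumps look like ripples or change phase between averages, suspect spurious echoes from outside the voxel. These need an acquisition fix, using saturation bands, full phase cycling, stronger crushers or a different slice gradient order.
4. If the bumps have the same position and shape each time, suspect the fitting model. Myo-inositol, glutamate, glutamine and macromolecules overlap here, so confirm that the basis matches your PRESS timings and includes macromolecules. A looser baseline can hide the problem while absorbing real myo-inositol.

For the next volunteer, save the individual averages and an unsuppressed water reference, and acquire in four blocks of 64, resetting the frequency between them. If the problem persists, semi-LASER with metabolite cycling is the best alternative, where available.

In scans that can't be rescued, NAA, choline and creatine at 3.0 ppm may still be usable, but I wouldn't report myo-inositol.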